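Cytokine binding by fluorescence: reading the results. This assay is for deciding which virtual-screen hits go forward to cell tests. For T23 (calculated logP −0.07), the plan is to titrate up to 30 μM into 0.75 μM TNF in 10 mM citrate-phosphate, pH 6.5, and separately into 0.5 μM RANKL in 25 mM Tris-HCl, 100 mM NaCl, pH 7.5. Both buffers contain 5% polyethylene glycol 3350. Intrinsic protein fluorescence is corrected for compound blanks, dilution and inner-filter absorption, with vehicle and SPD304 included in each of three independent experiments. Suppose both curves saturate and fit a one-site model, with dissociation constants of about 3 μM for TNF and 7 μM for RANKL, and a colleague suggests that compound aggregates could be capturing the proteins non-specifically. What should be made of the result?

Your colleague's mechanism is possible in principle, since colloidal aggregates can adsorb protein, alter its fluorescence and even give saturating curves. To explain these results, though, T23 would have to form particles at a few micromolar or less, in two different buffers. Aggregators are usually hydrophobic and poorly soluble, whereas a calculated logP of −0.07 describes a polar compound, here in the presence of PEG, which should help keep it dissolved. Aggregation also tends to produce an abrupt onset above a critical concentration, unlike your one-site curves. Binding to both proteins is no particular warning, because TNF and RANKL share a trimeric fold and SPD304 binds both. I would consider aggregation unlikely.

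The other question is whether the concentrations support the fits. At half saturation, TNF binds at most about 0.4 μM compound, so ignoring depletion would shift a 3 μM constant by only a little over 10%, and the RANKL effect is smaller. At 30 μM you reach roughly 90% and 80% occupancy, which is adequate, although the RANKL plateau is less well defined. The main optical artefacts are already covered by your corrections.

I would take this as low-micromolar binding of T23 to both cytokines and send it forward to cell tests, without making an aggregation study a prerequisite. Report approximately 3 μM and 7 μM with their buffer conditions, and avoid claiming TNF selectivity from a twofold difference measured at different pH and salt. The cell tests will show whether that binding blocks signalling.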